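Calcium indicators are meant to report when neurons fire. In the mouse dentate gyrus, however, strong expression of a slow, sensitive indicator makes the cells more excitable, possibly by buffering calcium, and seizures can follow weeks later. Even control animals then supply recordings from an altered circuit.

The general point is that a reporter living inside a system takes part in its workings, and giving it to every group leaves no undisturbed reference.

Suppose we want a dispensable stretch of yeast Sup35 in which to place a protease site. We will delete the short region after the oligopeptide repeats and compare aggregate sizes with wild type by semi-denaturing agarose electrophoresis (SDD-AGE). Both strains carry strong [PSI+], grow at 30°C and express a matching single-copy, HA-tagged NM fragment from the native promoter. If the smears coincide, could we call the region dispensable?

We could not, because both lanes show aggregates that grew with a reporter inside them. The NM fragment corresponds to the indicator, and aggregate growth and breakage to neuronal firing. The direction of the error is a particular fact about Sup35: this deletion slightly enlarges aggregates, and the fragment cancels the enlargement, perhaps by attracting the chaperones that break them. We would put our site in a region that matters.

Imagers can lower their dose, but a tagged prion domain can hide a mutation even at single copy, under the native promoter and with matching sequence. Report only that no difference is detectable with the fragment present. Then compare fragment-free strains at matched protein levels, using an antibody to Sup35. If a tag is needed, place a small epitope between the M and C domains of matching full-length protein, and confirm that it preserves the untagged result.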